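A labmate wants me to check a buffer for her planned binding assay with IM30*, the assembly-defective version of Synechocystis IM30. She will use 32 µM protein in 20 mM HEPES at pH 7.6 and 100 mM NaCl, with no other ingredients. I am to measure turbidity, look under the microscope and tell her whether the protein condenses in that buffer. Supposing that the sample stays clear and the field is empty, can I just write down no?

Yes, I can. The negative I would distrust is one from wild-type IM30 in PEG and salt. There the assembled protein forms irregular aggregates, and it takes disassembly, by 3 M urea or by mutation, to reveal that it can make droplets.

Her protein is the mutant, so there are no barrels for me to take apart. Her buffer also contains no crowder, and IM30* needs crowder as well as a little salt to condense. A clear sample is just what I should expect. Urea would contribute nothing useful, since it reduces condensation of this mutant and would change the very buffer she wants checked.

So the ordinary procedure will do.

First, I'll make the sample exactly as she will, with 32 µM IM30*, 20 mM HEPES at pH 7.6 and 100 mM NaCl, counting any salt that comes in with the protein stock. I'll work at the temperature of her assay and prepare a matching blank without protein.

Second, I'll make a positive control from the same stock, identical except for 10% (w/v) PEG 8000. IM30* forms droplets in that mixture, so it will show that I can detect them with this batch and these optics. It gets its own blank.

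Third, I'll read turbidity at 350 nm five minutes after mixing, comparing each sample with its blank.

Fourth, at fifteen minutes, I'll examine both by differential interference contrast microscopy. I'll look through several fields, both in the solution and at the glass surface, where droplets could settle.

Fifth, I'll record the composition and timing next to the result, because her question concerns this particular buffer.

If her sample matches its blank and shows no particles while the PEG control shows spheres, I'll write "no condensation at 32 µM in this buffer without crowder" and tell her to proceed with the assay.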